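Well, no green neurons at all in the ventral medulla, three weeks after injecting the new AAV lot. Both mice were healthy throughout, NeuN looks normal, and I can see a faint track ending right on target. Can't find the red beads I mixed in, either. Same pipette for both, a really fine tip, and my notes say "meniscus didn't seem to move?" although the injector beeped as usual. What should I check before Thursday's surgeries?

Almost certainly nothing left the pipette. The beads should be visible even if the virus were dead, and their absence fits your stationary meniscus. The beep only means the injector ran its program, so I wouldn't blame the new lot or change your coordinates.

The likeliest cause is a clog, since very fine tips are easily plugged by clumped beads or tissue. Pull fresh pipettes and trim or bevel them to an opening of about 20 to 30 µm. Vortex or sonicate the beads before adding them to the virus, and keep them dilute. The other candidates are an air bubble in an oil-filled system or a leaking seal, either of which absorbs the stroke. Refill without bubbles, replace worn gaskets, tighten the collet and check that the plunger actually advances.

You can separate these on the bench in ten minutes. Load saline with beads at your working dilution and eject into mineral oil under the microscope. A 50 nl drop should be about 0.46 mm across, and 100 nl about 0.58 mm. If trimming the tip restores flow, it was the tip. If even a wide tip delivers nothing, or dribbles late, look for air, a leak or a drive fault. Should only the bead mixture clog, dilute it further or leave the beads out, and borrow an injector if plain saline still fails.

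On Thursday, use a fresh aliquot and have spare pipettes ready. Nick the dura, and expel a small test drop immediately before entering, because tips dry and block quickly. Mark the meniscus and watch it fall as you inject at about 50 nl per minute. If it stays put, withdraw and change the pipette rather than pressing again, as a clog can release the accumulated volume all at once.

For extra reassurance, do one terminal bead injection beforehand and section it the same day. A red spot at the end of the track means you're ready.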